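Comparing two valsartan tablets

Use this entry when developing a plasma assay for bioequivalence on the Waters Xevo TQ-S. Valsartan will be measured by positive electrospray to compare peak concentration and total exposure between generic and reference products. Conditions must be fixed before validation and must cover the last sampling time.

Most analysts would reach for 0.1% formic acid, but test it before committing.

1. Also prepare 1 mM ammonium fluoride. It boosts most sartans roughly tenfold on at least one Agilent 6495 with Jet Stream, which may or may not carry over to a Xevo.
2. Inject plasma extract spiked at 5–10 ng/mL, using three 2 µL injections per additive. Flush between additives, widen the windows and fix everything else for a fair comparison.
3. Judge the weaker transition, since it limits confirmation. Choose fluoride if signal-to-noise rises, and formic acid otherwise.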